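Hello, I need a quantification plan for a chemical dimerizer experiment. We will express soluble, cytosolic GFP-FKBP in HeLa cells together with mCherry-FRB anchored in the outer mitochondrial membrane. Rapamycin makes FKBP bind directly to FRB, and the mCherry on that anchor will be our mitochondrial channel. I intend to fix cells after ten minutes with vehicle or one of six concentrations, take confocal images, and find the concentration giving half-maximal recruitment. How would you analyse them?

Build the mask from the mCherry anchor and measure GFP inside it. That outlines the very sites to which your protein is recruited, so a standard intensity measurement answers your question.

Masks fall short when a protein collects next to an organelle, as RalA puncta do next to mitochondria after CCCP. Your reporter is soluble and binds directly to the molecule that defines the mask. The two fluorophores end up nanometres apart, far below confocal resolution of roughly 200–250 nm, so the recruited green signal coincides with the red.

Here is the full plan.

1. Prepare vehicle and all six concentrations with the same final amount of solvent, and fix each sample at ten minutes. Run the series in three independent experiments.
2. Choose fields at random and image cells expressing both constructs. Use the same unsaturated acquisition settings throughout.
3. Outline each cell and subtract the background measured in a cell-free area from each channel.
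4. Threshold mCherry by one rule for all samples to make the mitochondrial mask. Define cytosol as the remainder of the cell, leaving out the nucleus.
5. Divide mean GFP in the mask by mean GFP in the cytosol. Expect a value near one with vehicle, rising as rapamycin draws the reporter onto the anchor.
6. Average the cells at each concentration within each experiment, and subtract that experiment's vehicle value.
7. Plot this enrichment against the logarithm of rapamycin concentration and fit a sigmoidal curve for each experiment.

Report the geometric mean of the three fitted midpoints, with its confidence interval, as the concentration giving half-maximal mitochondrial enrichment at ten minutes.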